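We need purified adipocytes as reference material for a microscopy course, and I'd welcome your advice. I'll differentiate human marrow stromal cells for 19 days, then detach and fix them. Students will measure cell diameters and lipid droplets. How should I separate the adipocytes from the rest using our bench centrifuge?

Plan to collect from the surface, because these cultures yield floating adipocytes that routine decanting would lose. For your fixed cells, 3,500 rpm for 25 minutes works, though the force depends on the rotor.

Try a small sample first, as cultured adipocytes pellet in some preparations and the layer may not contain them all. Examine top, middle and bottom for nucleated, lipid-filled cells, using unspun suspension to check numbers and sizes. Then harvest and wash the floating layer, and save the pellet too if it holds adipocytes.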